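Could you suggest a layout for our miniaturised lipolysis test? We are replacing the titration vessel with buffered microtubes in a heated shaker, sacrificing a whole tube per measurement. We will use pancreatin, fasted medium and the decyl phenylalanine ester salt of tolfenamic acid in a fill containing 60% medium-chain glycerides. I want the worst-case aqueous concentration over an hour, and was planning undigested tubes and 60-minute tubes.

Add replicate tubes stopped at 5 and 15 minutes. In conventional lipolysis of such a lipid-rich fill, this salt shifts into dense oil and some precipitate within minutes, then mostly returns by an hour. Your layout could miss the fall entirely.

Timing may differ in your tubes, particularly at another enzyme level. Stop each with lipase inhibitor, centrifuge identically, and assay the aqueous layer without touching the oil over the pellet. After dilution correction, an early reading clearly below both ends reveals a trough. Use the lowest time point as your measured worst case.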